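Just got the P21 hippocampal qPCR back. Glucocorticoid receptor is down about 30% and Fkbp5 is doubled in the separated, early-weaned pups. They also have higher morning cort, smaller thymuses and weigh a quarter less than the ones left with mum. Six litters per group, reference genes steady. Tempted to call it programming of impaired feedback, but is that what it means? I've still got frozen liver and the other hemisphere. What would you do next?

Not yet. The pattern fits ongoing HPA activation, but programming implies persistence, and you haven't tested feedback. Corticosterone itself induces Fkbp5, can lower GR and shrinks the thymus. With pups a quarter lighter, my best bet is current stress plus underfeeding from early weaning. That deficit also warrants a vet review, with floor mash, warmth or later weaning for the next cohort.

Check what they were weaned onto. In mice, recovery gel alone can stunt growth and raise corticosterone, possibly because some gels are short of protein, fat and vitamins. On moistened complete chow, both differences may disappear.

I'd run liver Fkbp5, Tsc22d3 and Per1 first, since induction would support systemic glucocorticoid exposure. Add Igf1, Igfbp1, Cpt1a and glycogen. Low Igf1 and glycogen with high Igfbp1 and Cpt1a would suggest an energy deficit, although glucocorticoids overlap with that signature. Use the other hemisphere for GR and FKBP51 protein, saving some for Nr3c2 expression. Methylation can wait, because it wouldn't establish persistence either.

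Analyze by litter, express thymus relative to body weight, and check whether sampling order predicts corticosterone. Plot corticosterone against weight within each group and sex too.

The deciding experiment is a cohort followed to eight to ten weeks, with corticosterone at baseline, after 30 minutes of restraint and through 120 minutes of recovery, plus dexamethasone suppression. A separated but normally weaned group would help isolate nutrition, as would comparing gel with mash if you used gel. Delayed recovery and weaker suppression in adults would support your claim. For now, I'd write "elevated basal corticosterone and altered hippocampal GR and Fkbp5 expression, accompanied by growth restriction."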